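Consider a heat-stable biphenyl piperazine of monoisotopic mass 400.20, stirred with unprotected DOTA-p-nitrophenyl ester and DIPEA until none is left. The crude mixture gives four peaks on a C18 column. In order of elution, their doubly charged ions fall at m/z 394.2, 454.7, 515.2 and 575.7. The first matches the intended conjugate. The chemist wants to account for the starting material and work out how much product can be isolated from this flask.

Ordinarily one collects the first peak, but that discards recoverable conjugate. Coupling adds 386.18 and leaves three acids, each of which could carry a p-nitrophenyl ester adding 121.02. Hence M = 400.20 + 386.18 + 121.02n, for n = 0 to 3, explaining the 60.5 spacing. The ester assignment is presumed, but cleaving these groups turns every member into n = 0, so all four count towards the attainable yield. Therefore, stir the still-basic mixture at 70 °C for 3 hours, confirm by LC-MS that the later peaks have become product, and then purify.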